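Two peptides can have identical masses and differ by only a few residues. If a search database includes such near misses, a wrong version can outscore the real peptide and capture its spectrum. Deleting the bad match afterwards doesn't recover the right one, so candidates must be filtered before searching.

A synthetic chemist meets this problem when making guanidines with the base tetramethylpiperidine. The base reacts with an intermediate meant for another amine, and whatever becomes side product is lost to the desired coupling. In both cases, an opportunity can be taken only once, and the contest has to be managed from the start.

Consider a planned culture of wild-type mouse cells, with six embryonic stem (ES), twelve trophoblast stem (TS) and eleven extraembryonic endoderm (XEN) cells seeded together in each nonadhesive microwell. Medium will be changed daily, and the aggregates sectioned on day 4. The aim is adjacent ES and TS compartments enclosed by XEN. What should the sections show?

The recipe offers a single partner to two claimants, and space won by one is denied to the other. The ES cluster corresponds to the spectrum or intermediate, and XEN to the interloper. Many sections may therefore show coated ES with TS outside, which a count of intact coats would misreport as success. Sorting largely ends within 24 hours, so waiting until day 4 is unlikely to help.

The interloper here is essential, so it must be rationed instead of removed. XEN–ES adhesion exceeds TS–ES adhesion at either dose, but around ten XEN cells can cover the cluster during sorting, whereas five generally cannot. The effect has not appeared consistently across laboratories, and random loading mixes the outcomes. Check it by seeding five XEN cells beside the planned eleven, with ES and TS unchanged. Stain all lineages on day 1 for premature enclosure, and on day 3 for an ES–TS junction inside a shared coat.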